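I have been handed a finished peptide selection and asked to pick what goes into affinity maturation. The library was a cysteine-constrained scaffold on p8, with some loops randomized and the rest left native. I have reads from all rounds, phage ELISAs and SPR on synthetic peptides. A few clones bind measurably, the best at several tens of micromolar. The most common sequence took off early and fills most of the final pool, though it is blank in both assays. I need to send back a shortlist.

I'll advance the dominant clone, marked unconfirmed, beside the best measured binder. Avidity on p8 can enrich binding below both assays' limits, so demanding a positive could cost me the best parent. Fast growth remains possible, and evidence on how often such clones succeed is thin. I'll therefore check whether a confirmed peptide competes with its phage, and pan single-position NNK variants with and without target, dropping it if recovery and preferences match. Otherwise, I'll fix its selected loops and randomize each native loop separately on p8, moving only improved descendants to p3.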